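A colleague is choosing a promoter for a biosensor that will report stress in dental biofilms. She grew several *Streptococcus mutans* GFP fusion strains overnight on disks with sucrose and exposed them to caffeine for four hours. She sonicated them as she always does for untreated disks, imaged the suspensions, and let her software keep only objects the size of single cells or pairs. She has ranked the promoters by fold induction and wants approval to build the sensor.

Recalibrate sonication on the caffeine-treated disks first. Caffeine can toughen these biofilms, apparently by inducing a lectin that anchors cells to glucan. Her usual routine probably left aggregates, and the size filter may have discarded the most responsive cells, distorting the ranking. Her unfiltered images will show whether clumps remained.

She should step from 4 to 16 cycles, scoring the proportion of cell area in objects exceeding a pair. All samples then need the shortest routine that breaks up the most resistant one, with control fluorescence and viability intact. Approval should wait for the new ranking.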